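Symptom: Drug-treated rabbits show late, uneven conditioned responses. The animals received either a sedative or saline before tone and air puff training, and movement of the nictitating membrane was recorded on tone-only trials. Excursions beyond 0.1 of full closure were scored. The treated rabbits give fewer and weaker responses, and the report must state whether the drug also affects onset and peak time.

Possible cause: Slight, randomly timed membrane movements meet the 0.1 criterion. They account for more of the scores in poorly conditioned rabbits, distorting both latencies.

Remedy: Graph amplitude against latency by treatment, checking for scattered small events. Then include every trial's amplitude in the primary model for each timing measure:

`latency ~ treatment + amplitude + factor(session) + (1|rabbit) + (1|rabbit:session)`

This requires overlapping amplitudes. A delay remaining among similarly large responses supports a timing effect. Give the unadjusted result too, because adjustment can mask linked changes in size and timing.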